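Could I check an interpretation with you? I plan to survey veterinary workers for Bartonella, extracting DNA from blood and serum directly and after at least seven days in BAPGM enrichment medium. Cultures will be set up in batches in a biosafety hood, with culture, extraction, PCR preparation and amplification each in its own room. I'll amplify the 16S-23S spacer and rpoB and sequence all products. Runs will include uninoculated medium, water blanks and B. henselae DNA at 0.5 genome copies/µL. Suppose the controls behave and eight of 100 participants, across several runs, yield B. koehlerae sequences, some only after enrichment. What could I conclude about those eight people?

Enrichment followed by PCR is most easily interpreted with bacteria that grow readily and are plentiful enough to reach every aliquot. Bartonella in human blood is sparse and slow growing, so direct and enriched samples can reasonably disagree. Positivity only after enrichment fits growth, but also chance sampling near the detection limit, and does not alone prove viability.

Such sensitive testing also raises the possibility of stray bacteria or DNA entering during batch handling. To explain these findings, however, contamination would have to reach eight participants' samples across several runs, despite separate rooms, while sparing the medium and water controls. The obvious source, the positive control, is very dilute and is B. henselae, which sequencing distinguishes from B. koehlerae. An isolated transfer from a true positive cannot be excluded, but contamination is an unlikely explanation for the group.

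The reasonable conclusion is that these eight people had B. koehlerae DNA in their blood, providing molecular evidence of bloodstream infection when sampled. Support is strongest where both loci agree. The results do not establish duration, illness or occupational acquisition, and an isolate would be needed for definitive proof of living organisms.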